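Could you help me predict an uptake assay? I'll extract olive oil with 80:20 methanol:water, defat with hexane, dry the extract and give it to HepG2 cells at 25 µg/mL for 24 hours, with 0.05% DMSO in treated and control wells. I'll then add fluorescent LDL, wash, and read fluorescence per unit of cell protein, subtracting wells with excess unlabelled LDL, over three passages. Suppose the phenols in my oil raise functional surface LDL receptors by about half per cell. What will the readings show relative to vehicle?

The LDL uptake assay was developed on fibroblast monolayers, and it relies on healthy, accessible cells in which the uptake blocked by unlabelled LDL mostly reflects the LDL receptor. HepG2 cells meet those conditions reasonably well, but they also express SR-BI, which binds LDL and can take up lipid dyes such as DiI. Unlabelled LDL competes for that route too, so your subtraction may leave some signal from it. If it contributed a quarter of the specific signal and stayed constant, a 50% rise in receptors would read as about 38%. It would have to dominate uptake to hide your effect, which is unlikely in cells with an active LDL receptor pathway.

The method also assumes that treatment leaves the cells able to endocytose normally. Your dose corresponds to roughly 70 to 80 µM total phenols if the extract is entirely phenolic, and some components, particularly oleocanthal, can be toxic at tens of micromolar. However, each is only part of the mixture, HepG2 cells conjugate phenols readily, and the matched 0.05% DMSO is negligible. Dividing by protein corrects for modest cell loss. Erasing the increase would require the remaining cells to lose about a third of their uptake per receptor, which is substantial injury and fits poorly with your premise of more functional receptors. Similar morphology and protein per well would support that reading.

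You should therefore see higher specific fluorescence per unit protein in treated wells, at roughly 1.3 to 1.5 times vehicle, approaching 1.5 if the LDL receptor accounts for nearly all the competable uptake. The wells with excess unlabelled LDL should be low and similar in both groups, so the ratio before subtraction will be somewhat smaller. Absolute readings may shift between passages, but the increase over each passage's own vehicle should persist.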